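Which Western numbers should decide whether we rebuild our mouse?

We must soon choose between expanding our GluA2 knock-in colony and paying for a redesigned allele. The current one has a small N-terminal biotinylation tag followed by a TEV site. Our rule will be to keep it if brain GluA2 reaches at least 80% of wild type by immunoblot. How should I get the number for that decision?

GluA2 carrying this tag looks scarcer on brain blots than it is: its weak, smeared doublet turns into one wild-type-level band when the tag is cut away. How that happens is unresolved, but untreated lanes could make you scrap a good line.

Give portions of unheated, SDS-free lysate from both genotypes either TEV or vehicle. Confirm the cut is complete, then quantify with an antibody to the remaining receptor. Apply your 80% rule to the cleaved ratio and its confidence interval, and pay for a redesign only if a second method confirms a shortfall.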